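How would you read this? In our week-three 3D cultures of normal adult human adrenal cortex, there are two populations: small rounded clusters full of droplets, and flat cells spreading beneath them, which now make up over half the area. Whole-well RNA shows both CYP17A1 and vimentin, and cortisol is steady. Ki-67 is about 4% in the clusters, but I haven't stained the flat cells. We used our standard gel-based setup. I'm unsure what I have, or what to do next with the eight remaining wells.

My best reading is that you have lipid-rich steroidogenic clusters above fibroblast-like stromal cells growing on the plastic. The flat cells could just as well be cortical, since adult cortical cells tend to attach and spread in gel cultures. Your RNA can't distinguish these, because normal cortex also expresses vimentin. Steady cortisol is encouraging, and 4% Ki-67 fits slowly dividing adult cortex, so the flat cells may well outgrow the clusters.

I'd fix two wells in place and stain for SF-1 with Ki-67, adding CYP17A1 to one and PDGFRα to the other. Flat cells with nuclear SF-1 are cortical, while SF-1-negative, PDGFRα-positive cells are probably stromal. The clusters provide your positive control.

Use two more for function. Release the clusters with cold recovery solution, replate them separately, and give each fraction 10 nM ACTH or vehicle for 24 hours, measuring cortisol against its own baseline.

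Move clusters from another three into low-attachment wells without gel. Adult cortical cells form organoids by aggregating, which gel probably hinders, and embedded cells are easily lost at passaging. If you need a matrix, try one of the three over a preset gel layer and compare recovery after splitting. Letting the clusters settle by gravity for five minutes removes most single cells. Avoid digesting them, and leave the last well untouched as a reference.

If the flat cells are stromal, repeat that separation whenever they return, watching cortisol in case they were supporting the clusters. If they're cortical, keeping cells off the plastic is the main fix. Either way, I'd start the next prep in suspension and use it by passage three, after which growth slows. Photograph every well before you start.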